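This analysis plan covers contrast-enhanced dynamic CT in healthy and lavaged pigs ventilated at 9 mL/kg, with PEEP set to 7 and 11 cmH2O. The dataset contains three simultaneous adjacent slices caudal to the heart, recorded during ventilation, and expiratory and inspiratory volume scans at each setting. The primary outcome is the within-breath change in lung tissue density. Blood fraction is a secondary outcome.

We will treat uncorrected falls as probably conservative. Porcine lung here gains about 3 HU/mm towards the hila, so caudal movement on inspiration should bring denser tissue into the plane and obscure part of the fall. Because experience elsewhere is mixed, we will verify the gradient in each animal.

Large vessels and bronchi will be excluded identically throughout. Inspiratory mean density will be regressed on slice position to yield g, positive when density increases cranially. At each PEEP, expiratory volumes will be deformably registered to inspiratory volumes and inspected, yielding the slice's mean caudal displacement d, overall and by ventral-to-dorsal band.

We will report the observed change, as inspiration minus expiration, alongside the estimated tissue change, observed change − g × d. Since this adjustment is not directly validated, we will check it against the difference between tracked-tissue and fixed-plane changes in the volumes.

Animals with incomplete scans will contribute labelled fixed-plane values only. Small inspiratory increases in blood fraction will be flagged as possible artefacts.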